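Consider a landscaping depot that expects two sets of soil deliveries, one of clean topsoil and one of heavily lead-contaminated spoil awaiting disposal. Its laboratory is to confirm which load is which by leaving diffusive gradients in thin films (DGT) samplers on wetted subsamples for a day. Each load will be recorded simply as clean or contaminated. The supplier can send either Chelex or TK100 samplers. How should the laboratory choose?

Most analysts would order whichever sampler arrives sooner and look for high lead readings. For this task, that approach is correct.

The resin deserves more thought when the size of the reading is to be interpreted. In heavily contaminated soil, TK100 returns about three to ten times the Pb concentration that Chelex does, enough to alter a judgement of how well the solids resupply the soil solution. Resupply measurements therefore begin with Chelex, and both samplers are checked in a Pb standard before a discrepancy is attributed to TK100.

The depot, however, is separating two widely spaced classes. With either resin, heavily contaminated soil reads in the tens to hundreds of µg/L, whereas clean soil yields too little Pb to quantify. Even the lower-reading resin leaves the spoil unmistakable, so a paired comparison would change no entry in the records.

The laboratory should buy either type, deploy it for 24 hours and process it with that resin's own elution and recovery factor. It can then record the high-reading loads as spoil and the unquantifiable ones as topsoil.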